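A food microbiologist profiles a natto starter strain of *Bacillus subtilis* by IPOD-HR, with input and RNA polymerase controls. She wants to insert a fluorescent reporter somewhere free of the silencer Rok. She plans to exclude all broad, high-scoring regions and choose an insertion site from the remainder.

**What would her quick shortlist get wrong?** It could include Rok domains, which score negative because their DNA is depleted from the interphase. Similarly, *Vibrio cholerae* often shows troughs at AT-rich, acquired H-NS regions, while its positive domains are GC-richer and enriched for metabolic genes.

**How should she find them?** She should call domains, multiply the scores by −1, recompute thresholds, and call again, avoiding both classes.

**Which troughs are credible candidates?** She should trust silent, reproducible ones already present in IPOD versus input, because polymerase subtraction can create others.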